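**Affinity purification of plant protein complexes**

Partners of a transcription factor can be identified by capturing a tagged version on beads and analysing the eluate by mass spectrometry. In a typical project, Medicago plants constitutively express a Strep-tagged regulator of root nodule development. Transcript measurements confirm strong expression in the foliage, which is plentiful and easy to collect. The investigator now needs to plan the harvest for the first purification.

Starting material should be chosen for the presence of the bait protein, which RNA measurements cannot guarantee. Some transcription factors appear to be consumed by proteasomes in leaves although they accumulate where the endogenous gene is most strongly expressed. A small harvest of nodules may therefore supply more bait than a large harvest of foliage, however protective the extraction buffer.

Establish the nodule age at which native expression is highest. Perform small captures from those nodules and from leaves, using equal protein inputs and parallel untransformed samples. Scale up the source in which bait is reproducibly identified, and select among lines using that same source and age. This preliminary comparison is necessary because the pattern has little direct support across different proteins.

An eluate lacking bait calls for a test on intact cells. Supply leaf protoplasts from the stable plants with 50 µM MG132, keeping a DMSO-only control, and examine extracts at zero, two and four hours. Bait recovered only from inhibited cells suggests proteasomal degradation. Before interpreting any partners, verify that the tagged factor complements its mutant.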